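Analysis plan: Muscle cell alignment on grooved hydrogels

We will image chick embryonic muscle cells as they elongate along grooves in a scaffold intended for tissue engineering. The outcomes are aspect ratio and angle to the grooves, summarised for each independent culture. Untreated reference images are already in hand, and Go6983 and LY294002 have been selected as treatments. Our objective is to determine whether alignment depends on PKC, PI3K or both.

Inhibitors of different kinases can suppress a response through a single unintended target, and ours both reportedly affect L-type calcium channels. Reproducibility, survival and reduced phosphorylation cannot distinguish that possibility, so they will serve only as quality checks.

We will declare a kinase required only if a chemically unrelated inhibitor also prevents alignment. If it suppresses the kinase throughout but spares alignment, we will classify the original hit as probably off-target. Activators alone will assess sufficiency. Nifedipine and diltiazem will test channel involvement, which will remain provisional pending knockdown and calcium entry measurements.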